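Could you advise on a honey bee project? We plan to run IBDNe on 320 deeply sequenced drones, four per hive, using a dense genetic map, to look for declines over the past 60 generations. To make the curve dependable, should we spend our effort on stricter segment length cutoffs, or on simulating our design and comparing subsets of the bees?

Phasing would usually come first, but drones are haploid. Your sample does have families built into it, and their sharing can distort a reconstructed history well before their own time. Hive mates are usually brothers, sharing about half their genomes, so you might infer a decline that never occurred.

In malaria simulations, accurately called segments from ancestors under 1.5 generations ago help produce a dip around generation 20. Other labs' results are mixed, and in bees it is only my suspicion.

Take the second route, since stricter cutoffs keep brothers' long segments and degrade older estimates. Simulate a smooth history with bee inheritance and your sampling, then fit it with and without segments that young. Any dip they cause should diminish. Real segments carry no dates, so compare subsets pruned at several thresholds spanning 25–50% sharing. Calibrate that unvalidated shortcut in the simulation, watching for inflated recent sizes, and require independent records before announcing a decline.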